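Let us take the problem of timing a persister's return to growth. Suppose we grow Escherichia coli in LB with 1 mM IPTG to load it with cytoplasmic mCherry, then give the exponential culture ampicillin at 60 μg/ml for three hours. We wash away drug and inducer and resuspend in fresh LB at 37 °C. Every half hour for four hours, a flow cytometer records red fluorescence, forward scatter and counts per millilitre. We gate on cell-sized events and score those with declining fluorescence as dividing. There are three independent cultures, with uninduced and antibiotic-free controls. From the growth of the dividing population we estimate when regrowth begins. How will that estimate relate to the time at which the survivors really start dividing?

We are treating loss of red fluorescence as evidence of division, yet a cell damaged by ampicillin can also lose mCherry by spilling it. Could dead cells pass for early risers? To shift our estimate, they would have to stay within the size gate and accumulate at intermediate brightness in a way that resembles growth.

That is unlikely. A protein of about 27 kDa escapes when the envelope ruptures, so the loss is abrupt and nearly complete. Most of this happens during the three hours of treatment, before we wash, and leaves debris or dark ghosts with reduced scatter. Any ghosts remaining in the gate are visible as background in our first sample. A late rupture can turn one bright event into one dark event, but it cannot keep adding cells. Dividing survivors, by contrast, retain the scatter of growing bacteria, halve their fluorescence each generation and double in number roughly every 20 to 30 minutes. Since we record counts per millilitre, we can see that increase directly.

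We therefore follow the exponential rise of the dividing population and trace it back, using the fluorescence halvings to count the generations elapsed. The antibiotic-free cultures show us what ordinary dilution looks like, and the uninduced cultures mark the fluorescence floor. Our estimate should match the real onset of division among the first survivors to regrow, to within roughly the half-hour sampling interval.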